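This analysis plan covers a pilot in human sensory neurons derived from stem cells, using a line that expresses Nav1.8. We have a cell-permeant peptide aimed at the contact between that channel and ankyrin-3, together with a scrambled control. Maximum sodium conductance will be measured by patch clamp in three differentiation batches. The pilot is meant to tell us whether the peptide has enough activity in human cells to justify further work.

Activity will be assessed both with and without cAMP stimulation. Embryonic mouse sensory neurons lose roughly a third of their conductance to anchoring disruption after cAMP, but show no detectable loss when unstimulated. Whether human neurons share that dependence is not established, so each batch will be split to find out.

Sister wells will receive 30 µM lipidated peptide or scramble for 24 hours. Half of each set will then get 250 µM 8-Br-cAMP for 30 minutes at 37°C, just ahead of whole-cell recording in 500 nM tetrodotoxin. These conditions are borrowed from the mouse cultures.

Within each condition, the shortfall in maximum conductance will be expressed as a percentage of the same-day, identically handled scramble value. We will inspect capacitance separately, because higher values in stimulated peptide wells would overstate a loss per picofarad.

A clearly larger percentage with cAMP will show that unstimulated wells underestimate activity, and we will then adopt the stimulated assay. A flat result in unstimulated wells alone will not end the project.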